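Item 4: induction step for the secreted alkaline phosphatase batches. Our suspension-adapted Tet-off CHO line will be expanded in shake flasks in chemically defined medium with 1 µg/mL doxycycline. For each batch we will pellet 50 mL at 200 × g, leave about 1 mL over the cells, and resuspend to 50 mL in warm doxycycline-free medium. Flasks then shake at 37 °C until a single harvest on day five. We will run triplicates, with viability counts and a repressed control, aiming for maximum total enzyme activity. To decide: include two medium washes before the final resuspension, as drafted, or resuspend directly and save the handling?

Leaving 1 mL over the pellet and making it up to 50 mL is a fiftyfold dilution, so direct resuspension takes the doxycycline from 1 µg/mL to about 20 ng/mL. The production flasks are supposed to differ from the repressed control by having no drug, but they would really just have less. Tet-off is very sensitive, with substantial repression typical around 1 ng/mL or below. At 20 ng/mL, the promoter could behave almost identically in both sets of flasks.

Could five days at 37 °C rescue that? Doxycycline does degrade in medium, but it would need more than four halvings just to reach 1 ng/mL, and I can't count on that happening early. There is no later medium exchange to help. Since the harvest collects enzyme accumulated over the whole run, each day spent repressed costs yield. The controls might not expose the loss, either. Triplicates would agree, viability would look fine, and a modest rise over the repressed flask could pass for full induction.

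With two 50 mL washes and the same residual volume, there are three fiftyfold dilutions altogether, giving 20 ng/mL, then 0.4 ng/mL, and finally about 0.008 ng/mL. Drug released from inside the cells will make the real figure somewhat higher, so some lag remains a risk, but that makes the margin from the second wash more valuable.

Against this, the extra spins could lose or stress cells. However, 200 × g is gentle for suspension-adapted CHO, leaving liquid over the pellet limits aspiration losses, and the planned viability counts would reveal serious damage. Removing conditioned medium hardly separates the options, since direct resuspension already discards 98% of it. Nor does serum bring in tetracyclines that would undo the washing, because the medium is chemically defined.

The saving would be perhaps half an hour and 100 mL of medium per flask, set against possibly losing most of a five-day batch. I would keep both washes as drafted, using the full 50 mL of warm doxycycline-free medium each time.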